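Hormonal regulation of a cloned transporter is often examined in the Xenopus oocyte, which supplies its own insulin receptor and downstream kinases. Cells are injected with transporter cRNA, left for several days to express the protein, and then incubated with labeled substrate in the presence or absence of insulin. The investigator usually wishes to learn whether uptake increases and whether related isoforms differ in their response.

Both hormone exposure and uptake should take place in ND96 whose KCl has been replaced with equimolar NaCl, provided the transporter does not require external K⁺. The ordinary recipe's 2 mM K⁺ is enough to mask severalfold stimulation and reorder isoforms. Standard ND96 is run alongside, and each medium receives untreated and water-injected controls. Since potassium withdrawal may alter one isoform's baseline more than another's, background-corrected stimulated (S) and basal (B) uptake are compared as both S/B and S − B. These values describe responsiveness in an artificial medium and do not establish physiological effect sizes.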